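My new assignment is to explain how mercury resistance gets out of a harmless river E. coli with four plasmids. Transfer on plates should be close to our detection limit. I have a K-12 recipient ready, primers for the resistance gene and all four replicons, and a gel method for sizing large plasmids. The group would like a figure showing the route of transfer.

A quick figure from that one cross could present the recipient's main product as the donor's only route. Picking more colonies from the same cross would not tell me what other strains yield.

With rare transfer from a donor like this, changing the recipient can change the predominant product. It happens with one Salmonella donor carrying IncA/C and IncX1, for reasons nobody knows. Results are mixed across laboratories, and my plasmids may belong to other families, so I need to look for myself.

I will raise four independent cultures and give a portion of each to several laboratory recipients. Every colony gets labelled with its culture and recipient before sizing and PCR.

Then I will see which label the products follow. If it is culture, I might be seeing early rearrangements or siblings, and I will add independent matings. If it is recipient, several strains stay in the project. If everything matches, that still speaks only for my strains.

The figure will have one panel per recipient, with no proportions offered as rates in the river.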